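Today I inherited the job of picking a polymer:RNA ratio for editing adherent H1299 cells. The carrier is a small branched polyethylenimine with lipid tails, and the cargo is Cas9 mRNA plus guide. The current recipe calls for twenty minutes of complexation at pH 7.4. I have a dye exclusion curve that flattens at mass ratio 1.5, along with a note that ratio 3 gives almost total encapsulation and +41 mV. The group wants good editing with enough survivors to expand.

My first instinct is to take ratio 3 and spare the cells extra polymer. But those measurements only establish binding and charge. This kind of carrier can need considerably more polymer to stay dispersed, so ratio 3 could be aggregated, and could kill more cells while also transfecting more strongly. I cannot predict viability until I know the size.

The likely reason is settling. Velocity follows v = Δρgd²/(18η), where Δρ is the particle's density above the medium's, g is gravitational acceleration, d is diameter and η is viscosity. At equal density, tripling the diameter brings particles down nine times faster.

First, I will make ratios 3, 6 and 12, which are two, four and eight times the binding threshold, all at one RNA dose.

Second, and most important, I will size each at twenty minutes, and also in culture medium, then measure viability in matching wells. Anything near a micron is suspect, however respectable its charge or polydispersity.

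Third, I will remake any aggregating ratio at about pH 5.4 to protonate more amines. The polymer dose stays identical, so smaller particles and healthier cells would point to aggregation. Buffer-only and polymer-only wells will show what those ingredients do alone.

Fourth, I will image labeled RNA at 4, 8 and 24 hours. Large puncta and an early uptake peak would fit settling, whereas dispersed particles may keep accumulating all day.

Fifth, I will choose among the dispersed, well-tolerated preparations by measuring editing with digital PCR. A severalfold reporter advantage may mean only slightly more editing. If ratio 3 aggregates, I will favor a higher ratio over acidic mixing, which might cost around half the editing.

The support for all this is thin, so I need my own replicates. Settling is an inference, pH may change more than size, and free polymer could still dominate toxicity at my highest ratio. I also won't assume that any benefit from settling transfers to suspension cells or animals.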